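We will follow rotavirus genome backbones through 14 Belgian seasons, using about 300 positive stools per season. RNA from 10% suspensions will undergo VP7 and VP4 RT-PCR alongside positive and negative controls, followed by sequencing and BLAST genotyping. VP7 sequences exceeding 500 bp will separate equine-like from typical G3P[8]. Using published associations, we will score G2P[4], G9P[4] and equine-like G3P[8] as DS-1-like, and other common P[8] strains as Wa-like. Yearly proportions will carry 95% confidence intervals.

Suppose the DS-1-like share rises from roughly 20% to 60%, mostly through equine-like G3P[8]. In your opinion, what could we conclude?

Rotavirus has 11 genome segments, and VP7 and VP4 typing reads two of them. The other nine can be exchanged during coinfection, but successful human strains mostly retain a Wa-like or DS-1-like set, which makes the outer genes useful markers.

Could reassortants create this trend? Erasing a 40-point rise would require most of the additional strains to be wrongly assigned. Equine-like G3P[8] characteristically carries a DS-1-like backbone, and more than 500 bp of VP7 readily separates it from typical Wa-like G3P[8]. Occasional exceptions might move the estimates by a few points, and a single swapped segment, as in some G9P[4] strains, leaves the backbone predominantly DS-1-like. Sampling error is also small by comparison, with 95% intervals of roughly five to six points either way for 300 specimens.

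We could conclude that strains with an inferred DS-1-like backbone roughly tripled their share of sampled Belgian cases, replacing Wa-like strains as the majority, chiefly through the spread of equine-like G3P[8]. The typing scheme is adequate for that conclusion.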